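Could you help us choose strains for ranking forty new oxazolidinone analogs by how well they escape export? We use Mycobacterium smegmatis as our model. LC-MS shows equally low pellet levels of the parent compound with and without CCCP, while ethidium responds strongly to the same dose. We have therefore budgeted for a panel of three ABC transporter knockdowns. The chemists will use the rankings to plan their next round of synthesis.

Pellet levels arise from the balance of entry, export and breakdown, and CCCP need not shift that balance equally for dye and drug. Your null leaves proton-driven pumps in contention, so an ABC-only panel could steer synthesis around the wrong transporter. How often this happens is unknown, so settle it with the parent first.

Deplete sensitizing candidates, including MmpLs, by CRISPR interference for 18–24 hours, alongside non-targeting and same-family controls. Fix half of each culture for an hour in 4% paraformaldehyde. Check fixation separately at 2% with ethidium: the CCCP response should vanish while a known wall defect remains visible.

Give 20 µM parent for four hours, wash twice cold, and calculate pellet signal / (initial medium signal × optical density), normalizing both signals to an internal standard. Divide depleted by undepleted values separately for live and fixed cells. Reproducible increases confined to live cells suggest efflux, whereas increases in both suggest permeability defects.

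Build your panel from live-only hits reversed by active, but not equally expressed inactive, transporter. Then favor analogs that accumulate well and change little upon depletion.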